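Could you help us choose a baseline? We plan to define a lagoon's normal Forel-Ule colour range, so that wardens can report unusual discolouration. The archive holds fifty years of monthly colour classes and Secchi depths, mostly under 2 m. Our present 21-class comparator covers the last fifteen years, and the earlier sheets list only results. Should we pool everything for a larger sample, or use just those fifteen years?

Seasonal imbalance is the usual worry with a baseline, but monthly sampling covers that either way. I'd think more about pooling readings from equipment of unknown range. An observer who can only choose among the standards at hand gives anything beyond them a nearer value, or none, and the entries still look legitimate.

Your murky lagoon may often be browner than the earlier crews could record. Their readings would then pull the baseline towards green, and wardens would report ordinary brown water as new browning.

Start with the fifteen years. The Forel-Ule scale joins two sets, Forel (1-11) and Ule (12-21), and older surveys may have carried only the first without saying so. Before adding any earlier year, count its samples with Secchi depths of about 2 m or less. Multiply that by the share of comparable recent samples reaching class 12, which gives the number of Ule readings to expect. If you expect many and find almost none, the year was probably capped, especially if elevens or blanks pile up. Extend the baseline back only as far as Ule classes appear consistently, and leave out capped periods whole, since keeping their clear days would also tilt it towards green.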